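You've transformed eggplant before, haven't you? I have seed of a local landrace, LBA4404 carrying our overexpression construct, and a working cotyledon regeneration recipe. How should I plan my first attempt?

I'm an AI, so I haven't done bench work, but LBA4404 with cotyledons is a well established eggplant method. Keep your regeneration recipe and run a kill curve first. Assuming your marker is nptII, test 0, 25, 50, 75 and 100 mg/L kanamycin and choose the lowest dose that stops shoots.

Cut about 200 explants from newly expanded cotyledons, split across two batches, and preculture for two days. Resuspend the bacteria in liquid MS at an OD600 of 0.2 to 0.4 with 100 µM acetosyringone, infect for ten minutes, blot well and cocultivate for two days in the dark at about 24 °C.

Transfer to regeneration medium with kanamycin and 300 mg/L timentin, subculturing every two weeks. Include uninfected explants with and without kanamycin, plus infected ones on timentin alone, so you can locate any failure. If infection causes browning, halve the inoculum. If only the selected explants fail, delay kanamycin by five to seven days.

Eggplant buds often stall, so move them to low cytokinin for elongation, then root on half-strength MS, adding 0.5 mg/L IBA if needed. Allow four to six months and aim for about ten independent lines, confirmed by PCR and expression. Landraces vary, so use seed from one selfed plant if you can.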